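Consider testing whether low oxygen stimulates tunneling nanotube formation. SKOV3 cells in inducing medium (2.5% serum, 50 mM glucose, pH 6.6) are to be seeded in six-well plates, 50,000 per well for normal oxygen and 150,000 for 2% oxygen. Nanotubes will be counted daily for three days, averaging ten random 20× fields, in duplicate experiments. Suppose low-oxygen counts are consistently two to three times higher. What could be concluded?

Let's begin with what a count per field measures. It works as a readout of nanotube formation in sparse, adherent cultures with comparable cell numbers and spacing, where thin bridges can be seen crossing open gaps. SKOV3 cells adhere and spread well enough, but our two cultures lack that comparable density. In wells of about 9.6 square centimetres, we start with roughly 5,000 cells per square centimetre in normal oxygen and 16,000 in low oxygen.

How much could that contribute? If oxygen does nothing and each cell makes the same number of tubes, we expect three times as many tubes per field. Because a tube needs a partner within reach, closer spacing could raise that further, until crowding hides the gaps. Our two- to threefold difference fits comfortably within the seeding effect. Dividing by cells seeded, we actually get about 0.7 to 1.0 times the control value.

Could hypoxia slow growth or kill enough cells to even things out? It would have to erase a threefold lead. SKOV3 cells generally tolerate 2% oxygen, and low serum and acidity restrain growth in both arms. Even if the low-oxygen cells stopped dividing, the controls would need about 1.6 doublings to catch up, which is implausible by day one. The gap might narrow by day three, but we have no cell counts to show it.

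So we can conclude only that the more densely seeded, low-oxygen wells contain more nanotubes per field. Cell number is the likeliest explanation, and we have shown neither stimulation nor inhibition by low oxygen. We should seed both arms equally, ideally at both 50,000 and 150,000, let them attach before changing oxygen, and count cells and tubes in the same fields. More nanotubes per cell at matched actual density would support stimulation.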